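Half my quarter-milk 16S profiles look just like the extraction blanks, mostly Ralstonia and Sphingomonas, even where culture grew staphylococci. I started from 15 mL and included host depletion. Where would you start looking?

I'd start with the host depletion. Ralstonia and Sphingomonas are classic reagent contaminants that take over when little bacterial DNA reaches the PCR, and depletion can destroy that DNA if the cells are damaged. This is especially likely if the milk was frozen, preserved or from treated cows. The fix is to deplete only fresh milk or drop the step, which 16S sequencing can often do without.

Next comes incomplete lysis, because staphylococci resist lysozyme and gentle kits. Beat with 0.1 mm beads, starting with about three 45 second bursts and adding lysostaphin beforehand if needed, and make sure the depletion nuclease is inactivated first. Third is loss in the cream or a bulky casein pellet. Mix 1 mL of 0.5 M EDTA (pH 8) into your 15 mL before the first spin. This keeps casein from packing with the cells and can give a few times more signal than briefly clearing the pellet afterwards. Spin at around 10,000 × g for 15 minutes in suitably rated tubes, and wash out the EDTA before depletion because the nuclease needs magnesium.

Some quarters may also simply contain very little. Five colonies from a 10 µL loop is only 500 CFU/mL, and healthy quarters often resemble blanks. Check your culture counts, then run total 16S and staphylococcal qPCRs on the existing extracts and blanks, neat and diluted tenfold. Heavy growth with blank-level copies means loss or failed lysis. A dilution that comes up much less than 3.3 cycles later indicates inhibition, which calls for a cleanup.

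To locate a loss, spike milk with one of your isolates at about 100,000 CFU/mL and store it as you did the samples. Extract in triplicate with and without depletion, each with current and stronger lysis, and see which change restores the qPCR signal. Plate the cream, supernatant and pellet from the first spin too, to see what you're discarding.

For the rerun, include a diluted whole-cell mock community and blanks that go through depletion. Hard beating can underrepresent Gram-negatives, so compare gentle and hard settings on a mock containing these, staphylococci and Corynebacterium, and choose whichever best matches its known composition. If host DNA overwhelms undepleted libraries, fall back on targeted qPCR. Report samples that remain at blank level as below detection, since decontam cannot recover a missing signal.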